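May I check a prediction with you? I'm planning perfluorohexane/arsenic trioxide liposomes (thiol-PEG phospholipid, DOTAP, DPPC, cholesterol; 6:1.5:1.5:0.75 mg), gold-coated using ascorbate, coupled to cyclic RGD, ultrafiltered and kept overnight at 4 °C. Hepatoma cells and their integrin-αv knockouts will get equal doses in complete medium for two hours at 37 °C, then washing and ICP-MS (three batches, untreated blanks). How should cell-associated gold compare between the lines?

Let's start with what ICP-MS counts, which is all the gold left after washing, whether bound or internalised. Cyclic RGD gives parental cells a route through αv integrins that the knockouts lack, so we ask what could erase that advantage.

DOTAP also makes particles stick to cells electrostatically. Assuming PEG2000, it is roughly a quarter of the lipid by moles, but there is about as much anionic PEG lipid, and gold and serum proteins further screen it. The dense gold and perfluorohexane encourage settling, especially if ultrafiltration or overnight storage causes clumping. These effects add background to both lines and shrink the ratio, but would have to dominate retention to hide it. That is unlikely with a well-dispersed preparation, which we can confirm by sizing before dosing.

Next, the RGD could be blocked by adsorbed serum or outcompeted by leftover peptide. Ultrafiltration with washing removes most free peptide along with ascorbate, and gold-thiol attachment should survive a cold night. Serum will probably weaken recognition without abolishing it.

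Finally, washing may remove more knockouts, because αv also helps cells grip serum vitronectin. That would exaggerate the difference per well, so we should express gold per recovered cell or per unit protein.

We should expect more cell-associated gold in the parental cells, with the knockouts lower but clearly above untreated blanks. The recipe cannot give us the fold difference. Excess free cyclic RGD should narrow the gap, and dosed cell-free wells will show how much gold simply stays on the plastic.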